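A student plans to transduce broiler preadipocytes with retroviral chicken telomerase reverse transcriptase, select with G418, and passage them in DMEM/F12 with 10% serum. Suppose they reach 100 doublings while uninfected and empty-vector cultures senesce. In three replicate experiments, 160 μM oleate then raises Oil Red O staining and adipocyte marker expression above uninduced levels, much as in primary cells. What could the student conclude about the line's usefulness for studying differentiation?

Reaching 100 doublings while both controls senesce indicates telomerase-driven immortalization. Could the cells also have become transformed? Telomerase alone generally extends lifespan without causing malignancy, and transformation would undermine this use chiefly by blocking or distorting differentiation, which the student has tested directly. Oleate could increase Oil Red O staining through simple lipid uptake, but adipocyte markers rise too, much as in primary cells, across three experiments. Anchorage independence is untested, but that conclusion does not rest on it. The student can conclude that the line retains its adipogenic response and is a useful, renewable model for studying oleate-induced differentiation of chicken preadipocytes.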